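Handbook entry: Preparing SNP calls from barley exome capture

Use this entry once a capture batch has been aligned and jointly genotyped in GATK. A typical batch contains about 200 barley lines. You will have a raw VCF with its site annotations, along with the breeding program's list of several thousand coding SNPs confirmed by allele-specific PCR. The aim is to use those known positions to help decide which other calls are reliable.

Capture reads can mismap or favor one strand even at PCR-confirmed SNPs. Variant quality score recalibration (VQSR) learns from those reads' annotations.

1. Extract the markers from this batch's raw VCF, because PCR cannot vouch for read quality.
2. Discard any with QD < 2, FS > 60, MQ < 40 or SOR > 3, checking these limits against your distributions. Otherwise, bad sites train the model and drag down the 99.9% sensitivity cutoff, admitting artifacts.
3. Recalibrate the raw calls using the remainder as both training and truth, since truth sites determine the cutoff.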